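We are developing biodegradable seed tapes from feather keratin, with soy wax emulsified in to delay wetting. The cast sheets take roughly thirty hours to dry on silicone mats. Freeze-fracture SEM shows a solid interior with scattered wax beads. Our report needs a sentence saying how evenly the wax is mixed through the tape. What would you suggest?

Hold that sentence until you have seen stained sections. Your micrographs mainly capture surface shape, so wax that migrated outward could blend into the keratin. Make another batch identically, adding Sudan III to the wax first. View thin slices at around 200× with differential interference contrast, using wax-free tape for reference. Check both faces by SEM too, including the mat side, where wax can also gather. Colored margins plus beads mean partial stratification. Your tape may well be evenly mixed, but say so only if dye spans the thickness and both surfaces agree.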